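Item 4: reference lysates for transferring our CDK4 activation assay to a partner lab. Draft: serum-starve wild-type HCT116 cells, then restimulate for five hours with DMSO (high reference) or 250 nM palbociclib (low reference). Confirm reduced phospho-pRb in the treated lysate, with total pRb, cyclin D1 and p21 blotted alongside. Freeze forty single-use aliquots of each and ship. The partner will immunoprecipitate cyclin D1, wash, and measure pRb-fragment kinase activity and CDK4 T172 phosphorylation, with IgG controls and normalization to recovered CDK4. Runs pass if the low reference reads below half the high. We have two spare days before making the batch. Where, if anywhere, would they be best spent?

Palbociclib lowers phospho-pRb in cells by occupying the ATP site of CDK4, and that binding is reversible. Your partner will measure something different: the activity of cyclin D1 complexes after they have been washed, and the activating phosphorylation at T172, which another kinase supplies and palbociclib does not directly block.

Picture your confirmation blot looking exactly as hoped. Reduced phospho-pRb would show that CDK4 was inhibited while the drug was present. You would get that same blot if the cells were full of assembled, T172-phosphorylated complexes ready to work once the drug washed away. Total pRb, cyclin D1 and p21 levels would not distinguish those cases. The low reference could then read as high as the high one, or higher if the drug stabilizes activated complexes or reduces their binding to p21.

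Now picture the partner finding no separation. It would look like a failed transfer, poor washing or shipping damage, even if they had done everything correctly. IgG controls deal with background and normalization deals with recovery, but neither makes an active complex read low. Some drug might survive the washes and suppress activity, yet that would make passing depend on wash efficiency and would give no reason for T172 to fall.

Starved cells without restimulation are an obvious substitute, though HCT116 carries activating KRAS and PIK3CA mutations and may not quieten enough. Less cyclin D1 also need not mean less activity per recovered CDK4. Phosphatase-treated high lysate attacks the measured modification directly, provided dephosphorylation is effective and the phosphatase is then inhibited.

Spend the two days running the partner's exact immunoprecipitation and both readouts on small, frozen and thawed lots of the DMSO, palbociclib, starved-only and phosphatase-treated lysates. Make the forty low aliquots from whichever candidate falls comfortably below half on both normalized measures with adequate CDK4 recovery, which I doubt will be palbociclib. If none does, hold the batch until you have a low reference that passes.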